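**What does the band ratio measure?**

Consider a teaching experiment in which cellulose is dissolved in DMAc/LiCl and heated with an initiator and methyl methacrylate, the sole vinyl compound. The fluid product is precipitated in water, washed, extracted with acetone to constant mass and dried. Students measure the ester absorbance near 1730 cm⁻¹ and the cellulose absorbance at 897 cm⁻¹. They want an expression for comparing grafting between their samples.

Absorbance scales with amount, so the ratio R = A(1730)/A(897) is approximately k(G + F + M)/C. Here k is a constant, and G, F, M and C are the masses of graft, free chains, microgel and cellulose.

With a divinyl crosslinker, insoluble M can dominate, and must be centrifuged and filtered away before precipitation. Here the only monomer has one vinyl group, so M is effectively zero. Acetone dissolves free poly(methyl methacrylate), making F small. Hence R ≈ kG/C, apart from any trapped chains, and the students can compare their ratios directly.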